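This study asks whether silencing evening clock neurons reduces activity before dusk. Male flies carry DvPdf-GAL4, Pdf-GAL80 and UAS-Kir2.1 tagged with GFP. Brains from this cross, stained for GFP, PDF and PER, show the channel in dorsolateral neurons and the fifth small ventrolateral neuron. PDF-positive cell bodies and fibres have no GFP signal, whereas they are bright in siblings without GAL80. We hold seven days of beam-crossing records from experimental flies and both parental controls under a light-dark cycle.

**Cells manipulated.** Subtracting a GAL80 promoter's pattern from a driver can mislead when strongly driven cells make more GAL4 than the available GAL80 can bind. One copy of Cry-GAL80, for instance, leaves this driver active in PDF-positive small ventrolateral neurons. Our flies carry Pdf-GAL80, and the effector itself is absent from PDF cells in the tested genotype. We will therefore use the ordinary subtraction and treat the manipulated population as the driver's PDF-negative cells.

**Outcome.** We will exclude flies that died during recording and discard the first two days as acclimatisation. For each fly, evening anticipation will be the counts in the three hours before lights-off divided by the counts in the six hours before lights-off, pooled over the remaining days.

**Comparison.** With the fly as the unit, we will compare the experimental group against each parental control, using Holm correction and reporting differences with confidence intervals.

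**Interpretation.** A reduction against both controls will be attributed to silencing the PDF-negative cells. No further repressor crosses are needed.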